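A chemical biologist would naturally assume that a plant hormone receptor, re-engineered for a new chemical, ignores its old hormone. Yet high doses still trigger it weakly, probably because its pocket keeps some affinity.

Modellers likewise expect saturating repressor to silence a bacterial T7 promoter. Expression persists, however, and grows with promoter strength and polymerase supply, so the floor in one setting misleads in another. Both switches leak when driven hard.

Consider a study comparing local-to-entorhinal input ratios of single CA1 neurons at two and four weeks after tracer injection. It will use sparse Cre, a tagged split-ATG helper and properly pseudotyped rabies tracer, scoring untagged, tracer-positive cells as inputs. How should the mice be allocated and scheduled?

The design treats another switch as fully off, and any remainder will be credited to the intended route. Like the repressed promoter, the helper probably expresses a little without Cre, making enough TVA receptor to admit tracer but too little tag to stain. The resulting false inputs are local only, and can rival one starter's real ones. Labelling accumulates, so background could masquerade as a change between ages.

Allocate several no-Cre mice to each survival time, matching batches, doses, coordinates and sampling. Confirm that they lack entorhinal labelling, and subtract their mean from local counts only. Then test each brain against its time point's highest control. With a highest control of 12, a brain containing 30 local and 20 entorhinal cells drops from 1.5 to 0.9. Claim only differences that survive.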